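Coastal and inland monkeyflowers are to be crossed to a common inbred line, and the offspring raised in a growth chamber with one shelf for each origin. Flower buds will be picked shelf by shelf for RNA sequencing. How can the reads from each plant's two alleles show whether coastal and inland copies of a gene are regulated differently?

Mix both origins on each shelf, alternate them during picking, and model picking order. To see why, write the two allele counts as A = s·a·u and B = s·b·v, where s is shared scaling, a and b are inherited strengths, and u and v are each allele's response to sampling circumstances. Then log(A/B) = log(a/b) + log(u/v). Only s cancels, so picking by origin lets the last term pass for inheritance. Order effects occur at a minority of genes in field maize leaves but aren't established in chamber-grown buds, so plot your ratios against order. Claim divergence only from interleaved, adjusted contrasts.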